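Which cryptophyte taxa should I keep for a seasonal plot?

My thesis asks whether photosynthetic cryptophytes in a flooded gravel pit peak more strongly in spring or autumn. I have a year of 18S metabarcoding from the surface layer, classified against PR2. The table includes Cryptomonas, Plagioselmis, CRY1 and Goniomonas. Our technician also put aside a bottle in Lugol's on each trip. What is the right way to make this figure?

Most people would start by deleting CRY1 and Goniomonas and adding up the rest. Unfortunately, other cryptophytes with no visible chloroplast seem to land in the photosynthetic genera during classification, and at times they can outnumber the pigmented cells. Two very unequal algal peaks could then look alike, which would spoil exactly the comparison you want.

Make the figure from your technician's bottles. Settle a known volume from each, count the cryptophytes that have chloroplasts, and measure them. For each taxon, multiply cells per milliliter by average cell volume, then add the taxa together. Plot that biovolume against date, and put the reads in another panel marked "plastidic and aplastidic combined." Cover the whole year, because a conversion worked out in April need not hold in October.

Iodine masks chlorophyll fluorescence and small cells are hard to judge, so collect fixed filters on future trips too. A fluorescent cryptophyte probe (CryptoB, by CARD-FISH) plus chloroplast autofluorescence lets you count both kinds. How widespread the hidden cells are is poorly known, and this would check your own site.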